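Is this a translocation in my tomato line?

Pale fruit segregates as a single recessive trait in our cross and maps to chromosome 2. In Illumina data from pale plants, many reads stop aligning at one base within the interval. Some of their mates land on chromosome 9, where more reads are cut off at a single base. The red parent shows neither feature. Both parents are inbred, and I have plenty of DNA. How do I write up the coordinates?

For now, write only that clipped reads associated with pale fruit map at those positions. Joining them assumes that the aligner placed them correctly. Extra DNA on chromosome 2 would have no home in the reference, so its reads might attach to a small repeat on chromosome 9 and be trimmed where the resemblance stops. That could mimic a translocation in principle, although how often it happens is unknown.

You can settle it in your own plants.

1. Collect every cluster in the interval and all linked positions. Search the aligned and trimmed pieces against the genome, looking for shared repeats or pieces with no match.
2. Amplify each position separately from both parents, using long-range PCR with generous extension times, and read the products end to end. This is the decisive test. If chromosome 9 reads like the reference in the pale parent, it is probably unbroken.
3. Edit the reference to contain the allele you found and align everything again. Accept that allele as the full explanation only if the clusters clear on both chromosomes.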